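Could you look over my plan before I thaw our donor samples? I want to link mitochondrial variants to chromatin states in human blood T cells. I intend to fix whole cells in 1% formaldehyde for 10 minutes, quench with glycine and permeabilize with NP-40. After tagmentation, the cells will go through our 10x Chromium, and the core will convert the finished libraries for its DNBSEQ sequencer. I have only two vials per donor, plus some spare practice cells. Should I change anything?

The detail that matters is that your droplets are made on a Chromium, where formaldehyde fixation is the established preparation for this assay. Keep it.

Poor mitochondrial recovery becomes a concern when that preparation is moved to DNBelab C4 droplets. There, cold methanol does much better, possibly because it avoids crosslinks that impede amplification. The limited evidence for that switch does not establish a benefit on 10x. Your DNBSEQ instrument only reads finished, amplified libraries, so it has no bearing on the fixative.

Fix, quench and permeabilize as you describe, leaving out Tween-20 and digitonin and keeping the cells whole. Run the practice cells first. Align to a reference with nuclear copies of mitochondrial DNA masked, then check mitochondrial depth, transcription start site enrichment and whether cells have several thousand unique nuclear fragments.

To budget mapped pairs per cell, multiply your target depth by 16,569 and divide by the product of mitochondrial fraction, usable bases per pair and nonduplicate fraction. If the practice run looks sound, thaw the donor vials.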